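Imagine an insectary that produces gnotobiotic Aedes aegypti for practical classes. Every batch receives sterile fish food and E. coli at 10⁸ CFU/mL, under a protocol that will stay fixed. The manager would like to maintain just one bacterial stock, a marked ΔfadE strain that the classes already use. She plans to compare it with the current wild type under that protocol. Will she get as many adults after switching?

You may remember that dose can mislead us with this kind of mutant. A β-oxidation knockout matches wild type when added heavily, yet from a sparse inoculum it brings only around half to two-thirds of larvae to adulthood. Anyone asking whether the pathway matters to the mosquito must therefore test a low dose too.

But look at what our manager wants. Every batch she rears will get 10⁸ CFU/mL, and her question is how many adults those batches will give. A weakness that appears only at a dose she never uses has no bearing on that. Her straightforward comparison is the right one.

So how should she run it? First, she prepares both strains at the routine concentration and plates the suspensions to check that the doses match. Next, she assigns germ-free larvae to the mutant, to wild type or to no bacteria. That last group shows what happens without an inoculum and helps reveal contamination. She gives equal rations and keeps her usual containers and conditions, since those are what she wants to predict. Then she checks daily, noting adults, deaths and stalled larvae, along with the day of emergence. Finally, she divides adults by starting larvae in each group and compares those proportions, with the uncertainty on their difference.

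She should expect similar yields. What may she then write in her records? She may say that the marked strain gives as many adults as wild type at the routine dose on this food. She may not say that bacterial β-oxidation is dispensable, but she has no need of that claim to choose a stock.

She should test at 10⁸ CFU/mL alone and, if the yields match, make the switch.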